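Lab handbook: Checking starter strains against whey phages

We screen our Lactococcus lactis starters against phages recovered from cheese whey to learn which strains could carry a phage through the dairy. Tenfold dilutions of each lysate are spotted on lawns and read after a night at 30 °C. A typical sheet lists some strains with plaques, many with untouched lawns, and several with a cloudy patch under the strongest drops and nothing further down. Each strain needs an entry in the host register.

Leave the cloudy-patch strains unclassified until you have tested them in broth. A phage can produce progeny yet spread too poorly through agar to form plaques.

1. Record these pairs as "zone only". Bacteriocins, abortive infection and lysis from without also leave patches, so either verdict would be premature.
2. Infect exponential-phase cultures at about 0.1 phage per cell and measure the starting titre. The low dose lets progeny stand out.
3. Include phage in cell-free medium to track background change, phage with its propagation strain to confirm activity, and starter alone to reveal resident phages.
4. Incubate for 24 hours at 30 °C, which suits these starters.
5. Remove the cells and titrate on the propagation strain, because plaques can form there.
6. Calculate log10(final titre / starting titre) in at least two independent experiments, each in duplicate. Accept a reproducible rise beyond titration error and any cell-free change, and repeat borderline results.
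7. Register pairs that rise as hosts, marked "amplified in broth without forming plaques". Mark the others "no amplification detected under these conditions", since you tested only one set of conditions.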